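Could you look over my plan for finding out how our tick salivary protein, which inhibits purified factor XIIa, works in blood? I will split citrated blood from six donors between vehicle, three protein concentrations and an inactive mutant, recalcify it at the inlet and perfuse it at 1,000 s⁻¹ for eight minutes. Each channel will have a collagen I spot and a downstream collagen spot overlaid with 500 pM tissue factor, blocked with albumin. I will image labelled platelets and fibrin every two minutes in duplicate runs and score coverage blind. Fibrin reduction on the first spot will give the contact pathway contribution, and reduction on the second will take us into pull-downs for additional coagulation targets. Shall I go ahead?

The weak point is the step from less fibrin on the second spot to an additional target. That spot still contains collagen and sees blood in which factor XII can be activated, so tissue factor does not guarantee independence from the contact pathway, though some labs find an effect of XIIa blockade on such spots and others do not. It also lies downstream of a growing thrombus, which can shed thrombin, factor XIa and activated platelets. If your protein quietens the first spot purely by inhibiting XIIa, the second could lose fibrin too. Strong tissue factor activity might swamp these contributions, but I cannot tell that from a coating concentration, particularly at arterial shear.

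Your existing controls would not settle this. The inactive mutant helps exclude contaminants and nonspecific protein effects, but a dose-dependent reduction that disappears with the mutant is expected whether you have one target or several. Images every two minutes are unlikely to establish which spot influenced which. Donor variation and scoring bias worry me much less, given the split samples, duplicates and blinding.

The first spot has a related ambiguity, because an inhibitor of factor Xa or thrombin would also reduce fibrin there. Moving the tissue factor spot into its own channel would remove the upstream supply, but would leave local contact activation intact. It is more informative to ask whether your protein still does anything once XIIa is already blocked.

Go ahead with the same layout, but add a saturating dose of a selective XIIa-blocking antibody, both alone and with your highest protein concentration, choosing an antibody dose beyond which fibrin falls no further. Antibody alone will estimate the contact contribution on each spot. Start the pull-downs only if your protein consistently lowers second-spot fibrin beyond that level. If fibrin remains but your protein adds nothing, XIIa inhibition is a sufficient explanation under these conditions.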